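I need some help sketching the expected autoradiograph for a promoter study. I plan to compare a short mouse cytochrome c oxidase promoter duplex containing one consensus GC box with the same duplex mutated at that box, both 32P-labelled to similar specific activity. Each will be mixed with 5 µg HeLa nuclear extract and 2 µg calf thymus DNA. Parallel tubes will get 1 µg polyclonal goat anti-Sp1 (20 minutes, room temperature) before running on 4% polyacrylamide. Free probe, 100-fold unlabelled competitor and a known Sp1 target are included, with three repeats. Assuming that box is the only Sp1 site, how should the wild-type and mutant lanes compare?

I'll start with what in HeLa extract recognises a GC box. Sp1 is plentiful, and human Sp1 will bind a mouse consensus site perfectly well. Sp3 recognises the same sequence, so I expect several box-dependent bands, only some of which respond to the antibody.

Could the goat antibody itself bind the probe and imitate a supershift? It would need appreciable affinity for DNA, which IgG raised against a protein rarely has. It would also meet 2 µg of calf thymus DNA, roughly a thousandfold or greater excess over a typical amount of probe. Any such sticking should affect both duplexes alike, so the mutant plus antibody lane would expose it. I don't think it will matter.

I also wonder whether the calf thymus DNA could soak up Sp1, since genomic DNA contains some GC boxes. It may weaken the shift, but good sites are sparse and a consensus probe should still compete. The known Sp1 target would show a serious loss, and any weakening wouldn't reverse the comparison.

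So I'd sketch free probe at the bottom of every lane, with nothing above it when extract is omitted. Wild type plus extract gets a prominent slow Sp1 band, probably with an Sp3 band close by and a fainter, faster one below. With anti-Sp1, the Sp1 band fades and label moves higher, towards the well, although a polyclonal can also simply block some binding. The Sp3 bands stay put. A 100-fold excess of unlabelled wild-type duplex largely erases the specific bands, and the known target shows the same Sp1 shift and supershift.

In the mutant lanes, I'd leave out the Sp1 and Sp3 bands and draw no supershift, so they look essentially the same with and without antibody. Any nonspecific bands, or complexes formed on the flanking sequence, should appear with both probes and be unaffected by anti-Sp1.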